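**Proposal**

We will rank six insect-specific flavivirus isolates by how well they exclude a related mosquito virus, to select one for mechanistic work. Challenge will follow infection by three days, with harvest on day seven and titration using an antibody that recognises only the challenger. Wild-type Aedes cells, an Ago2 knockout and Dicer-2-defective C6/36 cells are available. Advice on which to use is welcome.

**Review**

Most readers will worry about counting the first virus as challenger, but your specific antibody settles that. My concern is the week of exposure in hosts with unequal defences. Injury builds with time, and a screen that rewards low output also rewards whatever disables the cells. Cytokine doses ordinary for other endothelia, for instance, strip cells from stem-cell-derived brain endothelium instead of merely activating it, and nobody knows why.

Two of your lines lack functional RNA interference, and normally innocuous flaviviruses can damage such cells severely by day seven. There, your winner might simply be the most destructive isolate.

Please rank in the wild-type line. Run each isolate alone to day seven in every line used, with microscopy and MTT readings relative to mock, and tabulate viability beside exclusion. This is necessary even with matched densities and identical challenge-only titres. If stronger suppression accompanies poorer viability in a deficient line, describe it as probably cytopathic, and do not infer that the isolate works independently of RNA interference.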